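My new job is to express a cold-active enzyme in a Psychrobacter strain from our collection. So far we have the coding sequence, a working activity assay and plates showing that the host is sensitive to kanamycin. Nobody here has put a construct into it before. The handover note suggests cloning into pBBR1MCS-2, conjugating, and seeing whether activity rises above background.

The backbone needs settling first. Some Psychrobacter strains apparently cannot replicate pBBR1, however broad its advertised range, and a perfect insert would not change that. Experience varies between labs, with at least one strain successfully complemented using the unmodified vector, so our host needs its own test. I'll request a shuttle carrying a native Psychrobacter replicon, or add a Psychrobacter plasmid's replication gene, promoter and origin to our backbone. The enzyme gene waits until I have transferred the empty shuttle, extracted it intact and confirmed that it persists through an assay-length culture without antibiotic.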